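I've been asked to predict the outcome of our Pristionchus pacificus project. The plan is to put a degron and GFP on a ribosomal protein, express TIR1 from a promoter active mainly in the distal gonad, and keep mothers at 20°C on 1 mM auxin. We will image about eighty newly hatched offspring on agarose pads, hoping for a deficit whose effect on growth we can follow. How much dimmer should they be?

I notice a long stretch of development between the place where we destroy the protein and the place where we count it. An early intervention needn't leave a mark on the finished product, and turning up the inducer won't extend the machinery into stages that lack it. So I can't get a prediction from the concentration.

Our promoter resembles gld-1p in C. elegans, which leaves hatchling RPS-26 untouched even at 1 mM. Maturing oocytes might make up the loss, but weak or badly timed expression could also explain it, and the matter is unresolved. My guess is that our hatchlings may be no dimmer at all, although one protein in another worm is thin support. We could lose months adjusting plates, or decide wrongly that the degron is useless in this species.

I'll propose comparing drivers before any dose series. What works in C. elegans is sun-1p, active in the germline and early embryo, with 250 µM auxin for 24 hours from L4. Even that gives only about 12% less protein, enough to slow growth until recovery during L1. We should try a promoter with similar coverage beside ours, and measure fluorescence per body area at hatching against each line's untreated controls. I'll titrate only a line that shows a drop, and record its growth straight after hatching.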